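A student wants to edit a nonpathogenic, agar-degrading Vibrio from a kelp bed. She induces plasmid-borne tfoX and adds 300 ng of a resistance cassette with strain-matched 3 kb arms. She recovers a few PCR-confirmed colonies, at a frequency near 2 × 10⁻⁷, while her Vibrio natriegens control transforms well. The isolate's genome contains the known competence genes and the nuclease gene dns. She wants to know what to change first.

**1. What is the usual next move, and what does it miss?**

Deleting dns protects donor DNA, but cannot supply missing uptake machinery. Genes such as comEA, comEC and comM need a second regulator, QstR, which may stay scarce despite tfoX induction. Finding them in the genome does not show that they are expressed.

**2. What should she test first?**

She should put qstR behind tfoX in one inducible operon, keeping both because qstR alone does little. She then compares empty vector, tfoX and tfoX-qstR in the isolate and control, using equal donor amounts. Frequency is resistant colonies divided by viable cells, with replicates compared on a log scale. Zeros are reported as below 1/(viable cells screened).

**3. How should she interpret the outcome?**

A large rise, possibly a hundredfold, suggests that QstR was limiting. Her efficient control should change little. Evidence for rescue is thin, so her own comparison must decide. If the isolate stays weak, she should check quorum sensing and competence transcripts, turning to Dns if induction is normal.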